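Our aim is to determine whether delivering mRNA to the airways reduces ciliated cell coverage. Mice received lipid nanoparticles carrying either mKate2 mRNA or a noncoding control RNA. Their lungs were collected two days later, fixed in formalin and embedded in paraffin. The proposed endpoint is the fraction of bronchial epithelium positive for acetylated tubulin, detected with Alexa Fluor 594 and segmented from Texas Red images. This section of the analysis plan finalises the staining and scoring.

We will detect tubulin with Alexa Fluor 647 instead. Native mKate2 can remain fluorescent through fixation, embedding and dewaxing, so Texas Red images could count expressing cells as cilia and conceal a loss.

Before staining, we will mount dewaxed, rehydrated sections from both groups with DAPI alone and compare every planned channel at identical settings. Extra cellular signal in the mKate2 group will indicate surviving protein. Scoring will use excitation near 640 nm and a threshold at which these sections yield almost no positive area.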